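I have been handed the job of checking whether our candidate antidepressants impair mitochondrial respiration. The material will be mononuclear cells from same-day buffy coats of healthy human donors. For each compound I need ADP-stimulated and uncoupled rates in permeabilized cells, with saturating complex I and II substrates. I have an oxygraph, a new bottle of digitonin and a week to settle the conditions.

Ordinarily I would titrate digitonin to peak respiration on succinate and ADP, but in these cells the curve is biphasic and its peak dose is excessive. My controls would already be inhibited. Instead, I will run the whole assay on untreated cells at 2, 3, 4, 5 and 6 µg/million cells in separate chambers. I want the dose where uncoupled respiration (E) matches ADP-stimulated respiration (P) and both remain high. Too little leaves P low because ADP cannot enter. Too much cuts E first, then both.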